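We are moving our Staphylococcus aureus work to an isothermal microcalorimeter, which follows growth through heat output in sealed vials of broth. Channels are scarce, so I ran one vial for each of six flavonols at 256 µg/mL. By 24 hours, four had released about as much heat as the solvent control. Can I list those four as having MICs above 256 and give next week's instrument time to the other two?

Those four MICs remain undetermined. Whatever the detector, some flavonols can suppress growth over just one or two dilutions and fail at double or quadruple their MIC. Others need more compound or kill without regrowth.

Spend next week running all six in twofold steps from 8 to 512 µg/mL with matched solvent, using microplates if channels run short. Inspect every trace or well, and repeat any series showing inhibition, even if its strongest dose fails. Reports from different labs conflict, so only these series will show which pattern your strain follows.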